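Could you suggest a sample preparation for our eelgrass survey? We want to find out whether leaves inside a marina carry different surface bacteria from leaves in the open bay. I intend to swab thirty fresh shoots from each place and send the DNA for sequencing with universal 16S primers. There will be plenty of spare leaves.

Test washing first. Whether through gentler handling or debris removal, it gives proportionally fewer chloroplast reads than swabbing or grinding in certain frozen red algal and kelp material. It yields less DNA, though, and doesn't clearly beat grinding in Ulva lactuca, so eelgrass could go either way.

Shake three samples for two hours in phosphate-buffered saline with 1% BFR Peroxyvir biofilm remover. Remove debris at 300 × g, then collect bacteria at 10,000 × g. Extract these and three swabs with GeneJET (kelp suits low-yielding QIAamp Stool), and sequence. Adopt washing if chloroplast share falls and bacterial reads suffice.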